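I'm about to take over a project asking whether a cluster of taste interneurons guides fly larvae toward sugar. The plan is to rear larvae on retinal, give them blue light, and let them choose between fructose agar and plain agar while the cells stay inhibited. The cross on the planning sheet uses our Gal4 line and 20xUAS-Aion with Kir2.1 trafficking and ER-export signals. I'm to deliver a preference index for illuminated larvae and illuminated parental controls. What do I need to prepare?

The pairing of 20xUAS with trafficking-enhanced Aion catches my eye. In some larval neurons, that combination impairs behavior before the activating light, so I need to find out whether it does in mine. With every group illuminated, I could mistake an existing feeding or movement defect for the effect of silencing during the choice.

I'll request 5xUAS-Aion, since that level silences too. I'll also add plates that get no blue light, covering the experimental, driver-only and effector-only genotypes. All will grow in the dark at 25 °C on yeast paste with 5 mM all-trans-retinal, and I'll transfer them under dim red light at about 96 hours after egg laying.

If my unactivated larvae choose differently from controls, I'll first shut out stray light, reset Aion with 595 nm light at 7 mW/cm², and repeat. Restored preference means I should improve the darkroom routine. A persistent difference means trying lower expression and testing again.

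With matching baselines in hand, I'll measure preference after opening and after closing, and deliver all three indices together.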